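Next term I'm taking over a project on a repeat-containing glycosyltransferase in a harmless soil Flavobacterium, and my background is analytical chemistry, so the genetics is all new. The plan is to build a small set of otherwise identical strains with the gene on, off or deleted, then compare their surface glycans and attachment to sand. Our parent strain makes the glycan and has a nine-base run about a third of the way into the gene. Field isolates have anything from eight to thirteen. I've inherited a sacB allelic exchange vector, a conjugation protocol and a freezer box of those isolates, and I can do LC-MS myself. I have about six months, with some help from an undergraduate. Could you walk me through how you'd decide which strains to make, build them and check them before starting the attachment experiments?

I'd make three strains from your parent: locked ON, locked OFF and an in-frame deletion. Single-base runs slip during replication, changing the reading frame. If nine is ON, then eight, ten, eleven and thirteen should be OFF. Confirm the frame by translating your parent's sequence. Twelve stays in frame but adds an amino acid, which the enzyme may or may not tolerate, so leave it unresolved until you've checked several such isolates for the glycan by LC-MS. Save the field isolates for later, though, since their backgrounds differ.

- In month one, design the alleles. For ON, interrupt the nine-base run with synonymous changes that preserve the parent's exact protein. For OFF, add a frameshift or early stop to that design. For the deletion, retain a few codons at each end to protect neighbouring genes. Order them synthesised with about 1 kb flanks. Check that your vector's marker and sacB work in Flavobacterium, since E. coli versions often don't.
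- In months two and three, conjugate, select integrants, grow without antibiotic, then plate on 5 to 10% sucrose. Many colonies revert to the parent, so screen a few dozen by PCR, sequencing for the small edits. Freeze two independent clones each.
- In month four, confirm vector loss, sequence the genomes, and compare growth, gliding and LC-MS glycans. ON should resemble the parent, and OFF the deletion. Restoring the gene should rescue the glycan.

That leaves two months for attachment. Start with the deletion, which tests both the method and whether this gene makes your glycan.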